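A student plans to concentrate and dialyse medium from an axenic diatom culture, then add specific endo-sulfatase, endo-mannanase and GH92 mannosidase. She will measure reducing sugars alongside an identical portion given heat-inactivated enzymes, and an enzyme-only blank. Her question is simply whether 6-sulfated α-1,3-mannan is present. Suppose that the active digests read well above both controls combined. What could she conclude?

Sugars already in the medium cannot explain the rise, because the inactivated control contains them too.

The preparation does resemble a risky one, in which substances concentrated with a target hinder its detection. Diatom exudate can silence these enzymes, possibly through other sulfated glycans, so a negative obtained without anion exchange is inconclusive. To mislead her, however, inhibition would have to hide the mannan or distort an amount she needed. She has a positive result and a yes-or-no question. Inhibition may have reduced her signal, but cannot have created it.

Her readout also suits the main product, mannose-6-sulfate, which is a reducing sugar, whereas a free-mannose assay would require an exo-acting sulfatase. She should subtract the backgrounds and report the mannan as detected, giving no concentration. This conclusion needs no further purification.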